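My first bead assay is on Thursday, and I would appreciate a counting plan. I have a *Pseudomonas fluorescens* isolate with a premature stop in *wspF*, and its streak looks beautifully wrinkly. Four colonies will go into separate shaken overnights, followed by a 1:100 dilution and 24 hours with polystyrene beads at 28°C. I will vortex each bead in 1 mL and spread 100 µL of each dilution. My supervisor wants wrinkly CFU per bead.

Give your counting sheet a smooth column as well as a wrinkly one. Despite that streak, perhaps one or two colonies in every five could be smooth by harvest. The likely explanation is that suppressors making less matrix gain ground overnight and then join the bead population. Lumping them in could raise your answer by about half.

On Thursday, disperse all four overnights, starting with a 10-second sonication at 30% amplitude and checking clumps and viability. Plate each one when you inoculate, because this is your only record of what went in.

On Friday, plate well-dispersed bead suspensions, along with the ancestor for comparison. Once morphology is clear, fill in both columns. With your volumes, wrinkly CFU per bead is wrinkly colonies × dilution factor × 10.

Give your supervisor that value, the total CFU, and the proportion smooth before and after the assay for each culture. Restreak a few smooth colonies to check stability, and don't assume contamination. My estimate is thinly supported across alleles, so trust your measured proportions.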